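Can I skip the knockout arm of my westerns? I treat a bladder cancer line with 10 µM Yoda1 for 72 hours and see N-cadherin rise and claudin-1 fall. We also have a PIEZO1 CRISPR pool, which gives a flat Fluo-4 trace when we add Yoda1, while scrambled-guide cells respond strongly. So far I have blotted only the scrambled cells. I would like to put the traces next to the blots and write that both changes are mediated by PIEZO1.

Best answer: You need the knockout blots. Your traces cover minutes, and three days may give Yoda1 time to act through other routes. Its slow effects often vanish with PIEZO1 loss, even at four days, but protein changes can partly persist in a pool whose early transcript responses are clearly weakened. Labs get mixed results, so check your line.

Treat both genotypes side by side at several doses, with time-matched vehicle, in at least three independent experiments. Collect early RNA as well as 72-hour protein, and compare baselines. Confirm calcium loss at each passage up to your top dose, and check that ATP still works.

For each endpoint separately, calculate the retained fraction:

R = log(treated/vehicle in knockout) / log(treated/vehicle in scrambled)

Zero means full dependence and one means none. Report a confidence interval and test the genotype-by-treatment interaction, matched by experiment. Write "mediated by PIEZO1" where the control response is strong and R is low.

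If something persists, repeat in validated null clones before calling it off-target, because your pool may contain functional cells.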